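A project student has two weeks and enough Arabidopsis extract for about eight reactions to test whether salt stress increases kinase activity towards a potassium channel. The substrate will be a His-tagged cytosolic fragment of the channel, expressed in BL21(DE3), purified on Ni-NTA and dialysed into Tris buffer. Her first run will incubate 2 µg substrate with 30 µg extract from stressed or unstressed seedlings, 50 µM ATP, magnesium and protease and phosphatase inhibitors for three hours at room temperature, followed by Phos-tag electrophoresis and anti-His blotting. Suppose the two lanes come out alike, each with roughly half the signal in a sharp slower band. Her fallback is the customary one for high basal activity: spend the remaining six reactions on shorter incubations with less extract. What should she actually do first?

Shorter incubations with less extract would help if the kinase reaction had run to a plateau in both lanes. That is possible, since only half the substrate might be properly folded, or ATPases in the extract might exhaust 50 µM ATP well within three hours. But both explanations assume that the extract made the slower band, and we have no lane showing that it did.

So let's consider what else could put it there. Proteolysis would usually give a faster band, and we have inhibitors present. Tris and leftover imidazole should not split a protein into two sharp species. Leached nickel or EDTA from an inhibitor cocktail can disturb Phos-tag gels, but we would expect distortion or smearing. The fragment is not a kinase, so autophosphorylation is not a concern, and extensive phosphorylation by bacterial kinases would be unusual.

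The tag and the host deserve more attention. BL21(DE3) lacks 6-phosphogluconolactonase, so it accumulates a reactive lactone that can attach to a protein's N-terminal amino group, and common N-terminal His-tag leaders are particularly susceptible. The resulting phosphogluconoyl adduct carries a phosphate monoester, which Phos-tag can bind. It could copurify on Ni-NTA and still be detected by anti-His, and our phosphatase inhibitors would help preserve it. That would give a sharp slower band in the same proportion whichever extract we added. We haven't been told which end carries the tag, and half would be a heavy modification, so this is a risk and not a diagnosis. If it is responsible, though, we could spend all six remaining reactions titrating a band that was there from the start.

I am confident that the right first step is to run the purified substrate alone on Phos-tag, with and without alkaline phosphatase and with no inhibitors, ideally before the first extract reaction. That costs us about a day and no extract. If the slower band is already present, and especially if phosphatase removes it, we clean up or remake the substrate before testing salt stress. If the untreated substrate runs as a single unshifted band, we can attribute the shift to the extract and go ahead with her shorter, more dilute reactions.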